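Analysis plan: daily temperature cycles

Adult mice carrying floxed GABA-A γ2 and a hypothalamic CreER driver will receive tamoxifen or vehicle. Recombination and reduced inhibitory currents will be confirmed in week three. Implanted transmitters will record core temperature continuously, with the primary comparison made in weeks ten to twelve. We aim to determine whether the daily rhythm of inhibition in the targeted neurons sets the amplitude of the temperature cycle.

At least seven weeks of unobserved disinhibition separate validation from the primary outcome. Adult neurons lacking γ2 can die within that interval, leaving telemetry to describe a lesion. Evidence comes from one nucleus, so we will establish survival directly.

1. We will record beforehand what ablation of this population would be expected to do to temperature.
2. Reserved mice will provide cleaved caspase-3 staining and reporter-independent neuron counts at weeks four, eight and twelve. Tamoxifen-treated CreER mice without floxed alleles will control for induction toxicity.
3. We will calculate amplitude weekly and compare its decline with the onset of degeneration. Changes accompanying cell loss will not be assigned specifically to signaling.
4. The rhythm hypothesis will be tested in an added group whose adult induction both removes native γ2 and activates a constitutive copy. Deletion alone removes inhibition along with its timing.
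5. That group's results will count only if protein is near normal and constant at four daily times, inhibitory currents persist without day–night variation, and neurons survive through week twelve.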